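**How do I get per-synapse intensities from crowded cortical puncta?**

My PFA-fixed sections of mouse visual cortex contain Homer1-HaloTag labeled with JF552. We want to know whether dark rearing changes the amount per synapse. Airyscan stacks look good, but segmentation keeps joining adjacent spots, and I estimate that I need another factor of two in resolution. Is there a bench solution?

**Best answer:** Yes, swell them in a gel using water alone. Treat with 0.033 mg/ml acryloyl-X for an hour, then polymerize in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide in PBS. Go directly to three hour-long soaks in pure water. The customary SDS/heat step is unnecessary here and could strip out protein along with its JF552. Water won't overshoot, because intact sections in this mix reach only about twofold. Experience elsewhere is mixed, so confirm on one section that it doubles, stays uncracked and keeps its integrated fluorescence.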